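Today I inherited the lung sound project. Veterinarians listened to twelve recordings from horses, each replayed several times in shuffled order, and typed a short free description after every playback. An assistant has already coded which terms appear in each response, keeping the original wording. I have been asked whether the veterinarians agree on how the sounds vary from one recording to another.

I should calculate distances between recordings within each veterinarian's own descriptions, then correlate those distances across veterinarians. One listener might go from "crackly" to "wheezy" where another goes from "popping" to "musical." Matching terms would score that as disagreement. Removing each term's baseline would not rescue it, since the changes would remain under different headings.

First I'll make a recording-by-term table for each listener, holding the proportion of playbacks on which each term appeared. Playbacks where nothing was heard come out.

Next I'll run principal component analysis on each table, with columns centered but not standardized, and retain enough components for 95% of the variance. This merges correlated terms but should barely alter the distances.

The essential step is taking the Euclidean distance between every two recordings' component scores, d(a,b) = √Σₖ(scoreₐₖ − scoreᵦₖ)². I'll divide each matrix by its maximum, which matters only for averaging, and average the matrices of anyone who has several. Twelve recordings give 66 unique distances. The diagonal stays out because its shared zeros would flatter the result. I'll report the mean Pearson correlation over all listener pairs, with the term-level correlation beside it to describe common vocabulary.

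Those pairs share listeners, so my confidence interval needs a jackknife that drops one veterinarian at a time. For chance agreement, I'll shuffle each listener's recording labels, moving rows and columns together. To gauge noise, I'll correlate distances from random halves of each person's playbacks and estimate reliability as 2r/(1+r).

I also need to plot the matrices. An obvious split between normal and abnormal breathing could carry everything, so I'll recalculate within clusters and regress distances on loudness differences too.

Even strong agreement won't show that they hear identical qualities. The approach has little validation, and subtle sounds or shared clinical training may shrink its advantage. Asking for direct dissimilarity ratings would let me check it.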